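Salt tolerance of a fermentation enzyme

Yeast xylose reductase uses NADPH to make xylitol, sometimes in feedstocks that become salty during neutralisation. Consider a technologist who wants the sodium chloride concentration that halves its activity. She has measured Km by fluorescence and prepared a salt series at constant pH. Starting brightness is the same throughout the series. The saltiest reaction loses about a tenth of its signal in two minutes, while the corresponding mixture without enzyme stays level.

The choice of readout depends on the most strongly inhibited reaction. When an enzyme is slow and its inhibitor quenches NADPH, blanks may lose fluorescence more quickly than the reactions themselves. Net rates then turn negative, recalibration cannot restore them, and the product must be measured in stopped samples by chromatography and mass spectrometry. A satisfactory Km alone does not exclude that possibility.

Here, however, salt does not dim the cofactor, and the saltiest reaction gives a clear slope against a flat blank. Continuous fluorescence is appropriate, and extracting xylitol would add needless work.

Hold xylose slightly below Km and run each salt concentration in triplicate, with matched enzyme-free mixtures and controls without added salt. Bring everything to the assay temperature, start with substrate, and fit the early, straight portion of each trace. Subtract the blank's rate of decline to obtain v, then calculate percent activity as 100 × v/v₀, where v₀ is the control rate. Finally, fit activity = 100/[1 + ([NaCl]/IC50)^h], in which h sets the curve's steepness. Report the IC50 together with the xylose and NADPH concentrations.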